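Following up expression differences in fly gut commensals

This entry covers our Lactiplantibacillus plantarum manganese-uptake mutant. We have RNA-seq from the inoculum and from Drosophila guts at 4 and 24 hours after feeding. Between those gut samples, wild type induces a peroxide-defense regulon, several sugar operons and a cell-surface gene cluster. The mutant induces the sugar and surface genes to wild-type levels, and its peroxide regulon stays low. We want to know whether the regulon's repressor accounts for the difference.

1. Treat the defect as selective. General quiescence is a concern when an uptake mutant misses the host-induced program as a whole, and it then calls for an unrelated reporter induced in the host. This mutant turns on other genes normally over the same period, so proceed directly to the genetics.

2. Delete the repressor in the parent and in the uptake mutant. Having both lets you compare the strains with repression removed.

3. Measure a target transcript by RT-qPCR in culture. This confirms that the deletion actually releases the regulon in each background.

4. Repeat the measurement in flies at 24 hours, because that is where the difference appeared. If the double mutant now matches the repressor-only deletion, the result supports dependence on the repressor. If it stays low despite derepression in culture, consider another regulator or a different position in the gut.

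5. Add manganese to the food and, in separate flies, test a complemented strain. These controls tie the effect to metal supply and to the transporter, although direct sensing of manganese requires its own evidence.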